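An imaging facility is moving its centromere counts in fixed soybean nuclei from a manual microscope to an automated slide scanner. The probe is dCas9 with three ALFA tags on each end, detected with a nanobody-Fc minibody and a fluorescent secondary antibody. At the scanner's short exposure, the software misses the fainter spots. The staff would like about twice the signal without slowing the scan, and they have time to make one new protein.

Build the protein with six tags on each end.

**1. Why should that be enough?** With this detection, signal grows nearly in proportion from three to twelve total tags, so going from six to twelve roughly doubles it, whichever instrument collects the light.

**2. Would twelve per end be better still?** No. Expect weaker labelling and higher background, possibly because dCas9 is impaired.

**3. Could short linkers rescue the present protein?** No, they give no measurable gain. The evidence on these layouts is narrow, so confirm the improvement by scanning both proteins at equal concentration and exposure.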